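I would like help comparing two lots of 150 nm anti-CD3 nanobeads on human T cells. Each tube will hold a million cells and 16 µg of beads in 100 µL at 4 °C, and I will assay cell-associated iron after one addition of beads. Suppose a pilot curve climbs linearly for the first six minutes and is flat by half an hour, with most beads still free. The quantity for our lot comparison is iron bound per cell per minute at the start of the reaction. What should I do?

Your quantity is an initial rate, and it comes entirely from the straight, early part of the curve. One incubation is the right design for that.

Trouble arises when the late, flat part is taken as the cells' capacity. With some nanobeads against CD3, that level can be only a third to a half of the attainable load, even with most beads free. Your slope requires no estimate of capacity, so you can proceed as usual.

1. Divide one T-cell preparation between the two lots. Use PBS with 5% BSA throughout, and chill the cells and beads to 4 °C beforehand.

2. Prepare separate replicate tubes for zero, one, two, four and six minutes. Set up matching tubes of antigen-negative cells to capture background binding and any aggregates that pellet.

3. Start each tube with 16 µg of beads per million cells in a final 100 µL. Mix every tube in the same way, and alternate the lots in your running order.

4. At the assigned time, dilute to 10 mL with cold buffer and wash twice at 300 × g for 10 minutes. Keep the delay before spinning constant, since dilution slows binding without stopping it instantly. Process the zero tubes immediately after adding beads.

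5. Count the recovered cells and assay iron against standards made from the corresponding bead lot in a matching cell background. Check that the early samples fall within the usable range, and pool tubes if they are too faint.

6. Subtract the negative-cell signal and fit iron per cell against time, allowing an intercept. If either lot curves early, shorten the fitting window.

7. Repeat with independent cell preparations, calculating the ratio of the two slopes for each.

Compare the lots on that ratio and its uncertainty, using one bead addition per tube.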